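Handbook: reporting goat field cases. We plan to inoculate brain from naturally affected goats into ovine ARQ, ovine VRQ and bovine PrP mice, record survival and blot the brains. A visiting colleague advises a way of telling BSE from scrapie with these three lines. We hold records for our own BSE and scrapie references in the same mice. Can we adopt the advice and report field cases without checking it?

No. Experimental goat BSE transmits much less efficiently in VRQ mice than in both other hosts, but that gap is unproven for natural cases. Band size cannot replace it, because goat BSE gives 21K in some tgShpIX mice, and scrapie often gives 19K in VRQ and bovine PrP mice.

1. Score your references first, since this needs no animals. For each line, multiply the fraction positive by 1.00 for mean survival below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 or 0.17 thereafter.
2. Look for BSE's VRQ value to lie about 0.5 or more below both others. Scrapie can fall one step below both, or well below ARQ alone.
3. Rescore with each mean shifted by its standard error, because crossing a boundary changes the gap.
4. Blot brains individually. In bovine PrP mice, BSE is mostly diglycosylated, whereas scrapie-derived 19K is much less glycosylated.
5. Adopt the profile only if BSE keeps a wide gap that no scrapie approaches. Then report scrapie only when profile and blots both support it.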